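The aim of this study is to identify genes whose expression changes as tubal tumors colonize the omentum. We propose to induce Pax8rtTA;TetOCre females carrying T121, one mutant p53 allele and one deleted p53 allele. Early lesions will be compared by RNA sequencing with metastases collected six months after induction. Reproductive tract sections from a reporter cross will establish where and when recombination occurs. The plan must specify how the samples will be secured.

**1. Add treated and never-treated thymus to the reporter validation.** Tissues will be selected by where the mutations could cause injury as well as by promoter expression. This driver recombines in thymic epithelium without doxycycline, even when the oviduct appears fully controlled. With T121, thymic overgrowth restricts breathing and kills nearly every animal in about two months, so the six-month samples would be lost. Uninduced activation of T121 is the probable cause, though induced recombination may add to it.

**2. Score the sections.** Thymus and oviduct from both groups will be co-stained for epithelium, with Cre-negative reporter littermates defining background. Labeling will be reported as evidence of recombination only, since it reveals neither source nor consequence.

**3. Apply the decision rules.** An unlabeled treated oviduct will require troubleshooting and a repeat. Labeling confined to treated oviduct will permit breeding, with thymic inspection of the first mutants because alleles recombine at unequal rates. Labeled thymic epithelium will trigger a pilot.

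**4. Pilot the full genotype.** Breathing and thymus weight will be assessed with and without doxycycline through the planned endpoint, with earlier euthanasia for respiratory distress. Cre-negative littermates will be the reference because both arms may be affected.

**5. Collect early lesions from the transgenic mice.** Six-week-old females will receive 2 mg/ml doxycycline in drinking water for two weeks. Tissue will be taken one month after withdrawal, with breathing monitored throughout. In this genotype, that schedule yields tubal lesions and ovarian spread.

**6. Obtain metastases from grafts.** Oviduct organoids of the same genotype will be recombined in culture and placed in the ovarian fat pad of nude mice, an established way to obtain peritoneal spread.

**7. Compare expression within hosts.** Nude mice lack normal T cell immunity, which would confound a comparison across models. We will therefore analyze early lesions separately and pair each metastasis with the graft tumor from the same animal.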